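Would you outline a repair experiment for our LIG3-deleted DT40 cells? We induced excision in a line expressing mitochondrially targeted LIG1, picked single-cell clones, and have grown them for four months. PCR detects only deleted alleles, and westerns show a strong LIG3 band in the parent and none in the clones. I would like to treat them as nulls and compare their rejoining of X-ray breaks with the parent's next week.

Data like yours arise when a cell loses the gene and its descendants degrade and dilute the protein they inherited. Another ligase in the mitochondria covers the essential function, allowing a permanent null clone to grow.

Timing becomes difficult in the first days after induction. Activity can then collapse by days 2 to 3 while the band persists, and unrescued cells begin dying around day 4. Such experiments are best scheduled by plasmid joining in extracts, with a local check because labs' results vary. Your clones, however, have been dividing for four months without the gene. No inherited enzyme remains, and the genotype and blot agree. Treat them as nulls and proceed.

1. Use at least two independent clones. Compare them with the undeleted parent carrying the same mitochondrial LIG1 construct.
2. Grow all lines to exponential phase, and record viability and cell-cycle distribution.
3. Embed cells from each line in agarose and irradiate them on ice over a range of doses. Lyse them immediately to provide a calibration of initial damage.
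4. Irradiate the repair cultures at one dose within that range and return them to warm medium.
5. Collect cells immediately and at intervals over the next few hours, together with unirradiated controls. Embed and lyse them, and watch for radiation-induced apoptosis at later times.
6. Run pulsed-field gels and calculate the fraction released as lane signal/(lane signal + well signal). Subtract the unirradiated background and convert to dose equivalents using each line's calibration.
7. Repeat on separate days and compare the curves of remaining damage against time.

Normal rejoining would be no reason to doubt the knockout, because LIG4 handles most double-strand breaks and LIG1 supports the alternative route. To examine that route specifically, disable canonical end joining in both the parent and the clones.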